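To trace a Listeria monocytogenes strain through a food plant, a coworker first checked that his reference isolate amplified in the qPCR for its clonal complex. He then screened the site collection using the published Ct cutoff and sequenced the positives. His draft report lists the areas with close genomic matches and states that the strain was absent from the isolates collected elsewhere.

His claim of absence is premature. A marker can disappear within a clone, as lmo1118 can in CC9, so a positive reference cannot justify rejecting negatives. He should test those isolates for the site's other complexes, commonest first, and exclude only firm assignments. Because published cutoffs can accept wrong-complex signals, he should run known positives and negatives at comparable DNA concentrations and set his own just above the early positives. Everything still unassigned needs species confirmation and sequencing. He can then redraw the strain's distribution from genome-wide distances.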